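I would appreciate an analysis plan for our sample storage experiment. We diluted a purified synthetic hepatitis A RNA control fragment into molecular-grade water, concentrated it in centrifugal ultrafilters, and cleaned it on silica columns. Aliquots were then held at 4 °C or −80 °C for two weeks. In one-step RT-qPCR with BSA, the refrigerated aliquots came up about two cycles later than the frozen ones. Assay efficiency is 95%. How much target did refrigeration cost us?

The usual approach is to run a BSA mix and read a later Ct as less RNA. Its flaw appears with large environmental water concentrates, where humic substances can persist through silica and PVPP cleanup and delay amplification despite BSA. For those samples, I would include T4 gene 32 protein at 25 ng/µL. Labs report uneven benefits, so I would also verify it using spiked extracts with and without the protein.

Your material is purified RNA in molecular-grade water. It has no source of humics, and both sets of aliquots had the same preparation, so the ordinary reading is right.

Keep your current mix. Subtract the mean frozen Ct from the mean refrigerated Ct to get ΔCt, then calculate the fraction remaining as (1 + E)^(−ΔCt). With E = 0.95 and a two-cycle difference, that is about 0.26. Refrigeration therefore cost roughly three quarters of the amplifiable target relative to freezing. Base the confidence interval on separately stored aliquots, averaging replicate wells first, and confirm that the no-template controls are negative.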